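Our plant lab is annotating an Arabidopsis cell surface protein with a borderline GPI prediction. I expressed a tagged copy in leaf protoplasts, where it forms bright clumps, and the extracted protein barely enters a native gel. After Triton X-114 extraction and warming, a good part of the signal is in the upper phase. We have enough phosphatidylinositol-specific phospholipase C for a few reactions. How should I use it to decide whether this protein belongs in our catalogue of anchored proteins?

Spend it on extract that has been unfolded and then washed. Your clumps suggest aggregation, which can keep anchored molecules in the upper phase, apparently by shielding their lipid. A native partition could therefore cost your catalogue a real entry.

Before any warming, combine 120 µL of extract (2% Triton X-114 in PBS) with an equal volume of 6 M guanidine hydrochloride. After 45 minutes on the bench, add 150 µL of extraction buffer and 1 mL of wash (0.1% detergent in PBS). Give it 10 minutes at 37°C and 10 minutes at 21,000 × g without cooling.

Dilution leaves about 0.5 M guanidine, enough to produce a false negative. Drawing off all the upper phase and making the 50 µL droplet up to 600 µL with wash lowers that to about 0.04 M. Clear it on ice, digest with 8 U for 2.5 hours at room temperature beside a mock reaction, and repartition.

Look for depletion of the detergent band. The recipe comes from limited mammalian work, so verify it with a plant protein known to be cleavable.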